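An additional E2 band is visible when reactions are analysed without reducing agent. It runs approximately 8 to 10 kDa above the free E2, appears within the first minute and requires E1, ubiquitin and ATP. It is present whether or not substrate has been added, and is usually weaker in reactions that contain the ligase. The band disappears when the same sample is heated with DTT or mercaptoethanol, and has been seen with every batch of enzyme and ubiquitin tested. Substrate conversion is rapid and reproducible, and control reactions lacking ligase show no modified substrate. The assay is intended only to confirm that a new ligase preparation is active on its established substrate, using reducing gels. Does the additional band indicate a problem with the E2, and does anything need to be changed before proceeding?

No, the E2 is working normally and nothing needs changing. The band is the E2 carrying ubiquitin on its active-site cysteine, the thioester intermediate of the reaction.

- The shift matches one ubiquitin, about 8.6 kDa.
- Rapid formation requiring E1 and ATP is expected for E2 charging.
- Loss on heating with reducing agent fits a thioester, whereas ubiquitin attached to lysine would remain.
- The band weakens with ligase because the ligase promotes discharge of ubiquitin from the E2.

Proceed with the reducing gels as planned, using fresh reducing agent in the sample buffer. Keep one non-reducing image as a reference, since this band is a quick check of E1 and E2 activity if a future reaction fails.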